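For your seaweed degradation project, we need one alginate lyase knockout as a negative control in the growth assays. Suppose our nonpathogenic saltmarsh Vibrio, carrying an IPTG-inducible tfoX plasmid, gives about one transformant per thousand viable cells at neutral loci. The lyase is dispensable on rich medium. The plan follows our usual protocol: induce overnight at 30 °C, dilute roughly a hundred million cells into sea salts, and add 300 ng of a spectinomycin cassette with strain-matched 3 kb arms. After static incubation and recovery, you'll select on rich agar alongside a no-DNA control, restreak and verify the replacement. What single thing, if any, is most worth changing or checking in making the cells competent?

I need only one correct clone, so I'll start with how much margin the protocol gives me. A hundred million cells at one transformant per thousand would yield about a hundred thousand transformants if viability holds. Even if this locus performs a hundred times worse than a neutral one and only a tenth of the cells survive, I'd expect around a hundred.

Poor induction is the obvious way to lose competence, whether through plasmid loss, old IPTG or the state of the overnight culture. But I take the stated frequency to come from this strain under the usual protocol, so it already includes the ordinary losses from induction, transfer to sea salts and secreted nucleases. Targeting a different gene changes none of those steps, since the cells are induced before they meet the DNA.

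Could the donor be limiting? With two 3 kb arms and the cassette, it is roughly 7 kb, so 300 ng is about forty billion molecules, or several hundred per cell. The arms are long and match the strain, which removes sequence divergence as a barrier to recombination. I also see no reason for the mutants to be lost after uptake, because the lyase is dispensable on rich medium and the recovery step allows resistance to be expressed.

Spontaneous spectinomycin resistance could give false colonies, but it should be orders of magnitude rarer than transformation, and the no-DNA plate will show its level. Restreaking and verifying the replacement will deal with those mutants and with mixed colonies. Other alginate lyases might let the knockout grow on alginate, but that concerns the choice of gene and has no bearing on competence.

I find nothing in the competence step worth changing or checking further. The risk of failing to recover the knockout is small, and I'd run the usual protocol as written.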